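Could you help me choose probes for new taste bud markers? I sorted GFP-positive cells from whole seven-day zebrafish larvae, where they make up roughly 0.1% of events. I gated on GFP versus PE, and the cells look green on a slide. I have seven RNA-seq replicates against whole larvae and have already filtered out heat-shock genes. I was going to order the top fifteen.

Before ordering, look up which organ makes each one. Digestive cells can pass your gate and look green, through autofluorescence or weak reporter activity. Even a few can put pancreatic enzymes first, because very abundant, exclusive transcripts overcome the background that suppresses modest markers' ratios. Your stress filter and replicates won't remove them.

Set aside any such block and flag genes tracking it across replicates. Then find established taste-restricted markers and choose probes down to their positions, even beyond rank one hundred. Trust a candidate once it stains taste buds in intact larvae.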